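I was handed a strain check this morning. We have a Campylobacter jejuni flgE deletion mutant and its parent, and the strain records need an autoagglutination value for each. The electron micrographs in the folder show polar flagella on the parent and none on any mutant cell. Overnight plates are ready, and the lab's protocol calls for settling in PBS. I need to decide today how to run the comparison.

I will use PBS, as the protocol says. The choice of medium would worry me if the mutant kept some flagella, as can happen after a metabolic mutation. Cells like that can settle normally in PBS or plain broth, and I would then try Mueller-Hinton broth with 0.002% Tween-20 at 24 hours. These micrographs, however, show no flagella at all. PBS generally separates complete loss from the parent well, so extra media would add little.

I will make three glass tubes per strain, each with 5 mL at OD600 1.0, and take the top 1 mL straight away for a starting value against a PBS blank. The rack can then sit untouched at room temperature until I sample the top 1 mL at 24 hours. The value for the records is 100 × (starting OD − final OD) / starting OD.

I expect the parent to clear and the mutant to remain turbid. After repeating with fresh cultures, I will enter the percentages with the buffer and reading time.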